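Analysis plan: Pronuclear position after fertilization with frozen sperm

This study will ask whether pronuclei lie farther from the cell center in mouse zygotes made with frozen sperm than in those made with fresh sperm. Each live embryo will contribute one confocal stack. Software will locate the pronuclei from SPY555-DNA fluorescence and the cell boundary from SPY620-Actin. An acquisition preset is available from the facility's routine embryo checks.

Segmentation needs strong signal, and leaving the zona pellucida on reportedly weakens labeling substantially despite the probes' small size. Both groups will therefore enter acid Tyrode's until the zona just dissolves, followed by immediate KSOM washes and 1.5 hours of oil-free staining (DNA probe 1:1,000, actin probe 1:2,000).

Exposure will be established on identically treated zygotes, since a preset from intact embryos could saturate and distort outlines. As the benefit is unquantified and comes from one laboratory, we will first calculate each channel's zona-free to intact intensity ratio in siblings, using background-subtracted images at common, unsaturated settings.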